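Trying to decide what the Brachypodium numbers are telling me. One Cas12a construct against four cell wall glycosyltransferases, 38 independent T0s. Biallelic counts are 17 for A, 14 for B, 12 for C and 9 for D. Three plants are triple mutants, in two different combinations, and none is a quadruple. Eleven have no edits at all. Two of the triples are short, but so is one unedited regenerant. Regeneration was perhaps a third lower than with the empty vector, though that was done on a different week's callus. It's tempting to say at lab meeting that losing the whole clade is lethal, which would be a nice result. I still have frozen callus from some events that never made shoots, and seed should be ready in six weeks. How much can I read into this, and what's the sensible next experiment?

You can't read lethality into this yet, because finding no quadruple is unsurprising. Your biallelic rates predict about 0.5 quadruples among 38 plants if the sites edit independently, or 1.3 if you consider only the 27 edited plants. You would see none roughly 60% or 25% of the time, respectively. The short unedited plant shows that tissue culture could explain the stature, and different callus batches could explain the regeneration. At lab meeting, I'd say that triples are viable in two combinations and the quadruple remains untested.

The best experiment is segregation. Choose two or three plants fixed for knockouts in three genes and heterozygous at the fourth, ideally Cas12a-free, and self them. Check whether your triples already carry that fourth allele, and otherwise cross complementary triples and select in the following generations. Genotype about 100 progeny, expecting 25 quadruples. Count ungerminated and shrivelled seed too, and compare height with siblings. If quadruples are missing, reciprocal crosses will distinguish failed gamete transmission from embryo death, and rescue with one gene would clinch it.

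While the seed ripens, check that the biallelic calls are really frameshifts, since Cas12a often leaves in-frame deletions. Genotype the frozen callus as well. A strong excess of quadruples there would suggest a regeneration defect, though it wouldn't establish lethality.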